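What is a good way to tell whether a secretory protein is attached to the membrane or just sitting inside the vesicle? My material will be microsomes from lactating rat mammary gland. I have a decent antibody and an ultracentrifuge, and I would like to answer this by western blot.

The usual test is carbonate at pH 11.2, but in these microsomes it leaves a little luminal β-casein, even with saponin, and that residue can float with membranes.

For better clearance, extract for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, plus protease inhibitors. Pellet, wash and float the membranes. Call your protein associated only if it floats with calnexin after both β-casein and protein disulfide isomerase have gone.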